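Hot guanidine thiocyanate is used to free malaria parasite DNA from dried blood spots. When parasites are scarce, leaving it to work overnight sounds sensible. Yet their DNA can then become undetectable, even as human DNA recovery improves. Nobody knows why, but an hour or two serves better.

The broader pattern is that a weak signal can come from too much extraction as well as too little. That matters to anyone who breaks open bacteria to borrow their protein-making machinery.

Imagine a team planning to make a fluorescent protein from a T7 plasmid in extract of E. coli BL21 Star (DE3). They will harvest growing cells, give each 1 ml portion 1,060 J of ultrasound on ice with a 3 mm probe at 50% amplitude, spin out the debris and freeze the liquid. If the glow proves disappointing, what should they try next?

The tempting answer is more ultrasound. But their dose is already the counterpart of the overnight soak, at about twice the optimum, and protein-making activity is the thing being lost. Reading dimness as incomplete breakage would send them the wrong way.

The blood spots cannot tell us the remedy, which is particular to these extracts. A warm rest known as run-off is dispensable for this strain at about 540 J/ml, yet recovers activity at about 1,070 J/ml. It may remove interfering material, although that is untested, and the evidence comes from one laboratory.

The team should make their next batch at 540 J/ml and freeze it directly. Any batch made at the higher dose should spend an hour at 37°C after clarification, then be spun again before freezing, with partial recovery the safer expectation.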